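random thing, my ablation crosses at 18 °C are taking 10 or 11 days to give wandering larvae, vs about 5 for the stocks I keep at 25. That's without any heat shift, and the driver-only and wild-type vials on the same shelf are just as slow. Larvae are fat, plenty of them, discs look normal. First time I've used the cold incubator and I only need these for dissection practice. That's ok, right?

Yes, that's completely normal. Development takes about twice as long at 18 °C as at 25 °C, so 10 or 11 days to wandering is right on schedule, and your equally slow controls and healthy discs agree.

Go ahead and dissect. For a steady supply, flip the parents every two or three days, and add a few drops of water if the food starts drying out. Pick larvae that are still crawling on the wall and haven't everted their spiracles. When you move on to real ablations, time the shifts using this slower schedule, with early third instar at roughly day seven.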